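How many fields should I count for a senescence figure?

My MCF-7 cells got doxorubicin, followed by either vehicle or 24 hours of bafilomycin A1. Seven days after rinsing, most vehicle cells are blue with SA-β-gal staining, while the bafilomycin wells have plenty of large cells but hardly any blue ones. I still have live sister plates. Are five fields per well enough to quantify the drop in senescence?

More fields cannot establish that drop. Bafilomycin can leave this lysosomal stain nearly blank a week later in cells that still look senescent, so remove blueness from your criteria. Give sister plates EdU for 24 hours and count enlarged, p21-positive, EdU-negative cells. Also measure DNA with propidium iodide, reporting cells above 4C as a percentage and per plate. Trust imaging if polyploid cells are rare. This effect is known mainly from one colon line, so confirm that your score tracks staining in the vehicle arm. If only blueness falls, suspect interference.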